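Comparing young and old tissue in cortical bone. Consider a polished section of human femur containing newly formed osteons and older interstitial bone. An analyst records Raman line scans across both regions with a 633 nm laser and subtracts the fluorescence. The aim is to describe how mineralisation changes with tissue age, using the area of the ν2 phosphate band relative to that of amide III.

Such spectra arise from apatite and organic matrix scattering within the same illuminated volume. Apatite gives an envelope peaking near 428 and 450 cm⁻¹, while the matrix adds an overlapping shoulder near 393 cm⁻¹. Integrating both exaggerates mineral content, particularly in young osteons. Starting the baseline on the shoulder causes the opposite error by cutting away phosphate.

The two contributions are therefore separated by fitting 375–500 cm⁻¹. Residual background is first removed with a line through roughly 374 and 500 cm⁻¹. The average spectrum is then described by five non-negative Gaussians. One is organic and restricted to 388–397 cm⁻¹. Four are phosphate, initialised around 420, 430, 450 and 460 cm⁻¹ and kept too narrow to cover the shoulder. Individual spectra are fitted with these optimised positions and widths nearly fixed.

The ν2 area is the sum of 1.0645 × height × full width at half maximum over the phosphate components only, none of which should be interpreted alone. In a sound fit, no residual structure remains at 380–410 cm⁻¹, and the excluded organic area follows amide III along the scan.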